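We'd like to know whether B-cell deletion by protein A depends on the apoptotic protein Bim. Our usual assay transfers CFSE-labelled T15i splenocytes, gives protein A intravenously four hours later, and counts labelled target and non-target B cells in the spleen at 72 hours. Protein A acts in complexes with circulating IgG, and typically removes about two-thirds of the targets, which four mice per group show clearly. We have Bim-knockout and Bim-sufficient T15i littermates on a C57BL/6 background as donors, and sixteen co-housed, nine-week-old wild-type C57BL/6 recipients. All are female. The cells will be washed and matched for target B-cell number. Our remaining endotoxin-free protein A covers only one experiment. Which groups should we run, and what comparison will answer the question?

You have sixteen recipients and an effect that shows clearly with four per group, so there is room for four groups. What matters is whether the two donor populations could give different counts for reasons other than their response to protein A.

They could, because Bim-deficient B cells may survive transfer better and may settle in the spleen differently. Simply finding more knockout targets after treatment would therefore prove little. Giving each genotype its own vehicle group accounts for that, while the labelled non-target cells correct for variation in injection and recovery.

Bim-knockout animals can also have more circulating IgG, which might alter the complexes that protein A forms. Here, though, the cells are washed and the IgG comes from matched wild-type recipients. Any transferred plasma cells should add little to that pool in four hours. Target numbers are matched, so the dose per target is comparable, and female littermate donors on the recipients' background make unequal rejection within three days unlikely.

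Knockout spleens may contain a different mix of B-cell subsets, which could modestly affect susceptibility, but I would not expect that alone to abolish so large a deletion. None of this justifies diverting mice into extra groups.

Run Bim-sufficient and Bim-knockout cells, each with vehicle or protein A, in four randomly assigned recipients per group. Calculate the labelled target to non-target ratio for each mouse, then compare the proportional fall with protein A between genotypes, testing the genotype-by-treatment interaction on log ratios. If sufficient targets fall by about two-thirds and knockout targets barely fall, deletion depends on Bim, whereas similar falls mean it is not required. A clearly smaller fall indicates partial dependence. As one precaution, keep the CFSE gate wide enough to include divided cells, since surviving knockout targets may proliferate and dim. I am confident this design can reveal a major requirement for Bim, though a small contribution could escape four mice per group.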